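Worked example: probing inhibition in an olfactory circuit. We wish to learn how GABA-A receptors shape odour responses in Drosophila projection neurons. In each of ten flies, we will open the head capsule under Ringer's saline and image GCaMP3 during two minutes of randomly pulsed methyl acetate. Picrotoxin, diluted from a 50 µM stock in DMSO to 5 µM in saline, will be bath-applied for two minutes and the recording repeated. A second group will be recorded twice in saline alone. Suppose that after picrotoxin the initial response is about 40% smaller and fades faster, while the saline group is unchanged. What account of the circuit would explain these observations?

Follow the drug from the tube to the brain first. Going from 50 µM to 5 µM is only a tenfold dilution, so the bath contains 10% DMSO, roughly 1.4 M. That is about a hundred times the usual 0.1%, and it adds several times the saline's own osmolarity. Your saline group controls for time, bleaching and repeated odour, but never meets this solvent.

From the bath, DMSO enters the exposed tissue quickly, drawing water out initially and perturbing membranes, channels and synaptic transmission. Shrinkage can also move the neurons out of focus and change baseline fluorescence. Every step from receptor input to the GCaMP3 signal is therefore vulnerable, and a 40% loss with faster fading is well within what this concentration could cause. Meanwhile, picrotoxin must diffuse into the neuropil, so its block may be incomplete after two minutes.

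Blocking GABA-A receptors would most simply enlarge or prolong projection neuron responses. You could explain the opposite through disinhibited local neurons driving more GABA-B inhibition of receptor terminals, but these data cannot distinguish that from solvent effects.

I would not offer a circuit account yet, because the likeliest explanation is that DMSO impaired the preparation. Make a 5 to 50 mM stock, giving 0.1% to 0.01% DMSO at 5 µM picrotoxin, and compare it with matched vehicle on the same schedule. Testing 10% DMSO alone would show whether it reproduces the original result. Pursue the GABA-B explanation only if the reduction survives at low solvent.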